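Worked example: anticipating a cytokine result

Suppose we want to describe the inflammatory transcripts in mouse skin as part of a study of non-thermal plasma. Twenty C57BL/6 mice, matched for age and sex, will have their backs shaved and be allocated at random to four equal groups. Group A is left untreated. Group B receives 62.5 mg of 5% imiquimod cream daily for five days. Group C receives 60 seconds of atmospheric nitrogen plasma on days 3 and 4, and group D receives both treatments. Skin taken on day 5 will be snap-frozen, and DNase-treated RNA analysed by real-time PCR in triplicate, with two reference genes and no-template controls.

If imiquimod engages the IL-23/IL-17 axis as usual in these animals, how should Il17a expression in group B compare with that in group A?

Your PCR responds to Il17a cDNA, which in this model comes largely from dermal gamma-delta T cells responding to IL-23. Resting skin contains very little of this transcript, and day 5 falls within the usual period of imiquimod-driven inflammation. DNase treatment limits any signal from genomic DNA, and the no-template controls would reveal contaminated reagents. If the axis were not engaged, both groups would give late or undetectable amplification, since both were shaved alike.

One question is whether something other than the drug could raise the signal. The nitrogen stream cannot, because neither A nor B is exposed to it. The cream base can irritate skin and contribute to inflammation, and group A receives no vehicle, so the comparison measures the effect of the whole cream. That limits how much you can credit to imiquimod itself, but to erase the difference the base would have to suppress Il17a almost completely, whereas its likely effect is to add to the inflammation.

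A real increase could also be partly hidden because the thickened epidermis contributes more keratinocyte RNA, diluting T cell transcripts and perhaps shifting the reference genes. As a rough estimate, that might move the normalised result by a cycle or so, while the expected induction spans several cycles. It could alter the fold change but is very unlikely to alter its direction.

You should therefore expect Il17a to be markedly higher in group B than in group A, roughly tenfold or more, with earlier threshold cycles after normalisation. The exact ratio may be poorly defined if untreated skin lies near the detection limit, but the increase should be clear.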